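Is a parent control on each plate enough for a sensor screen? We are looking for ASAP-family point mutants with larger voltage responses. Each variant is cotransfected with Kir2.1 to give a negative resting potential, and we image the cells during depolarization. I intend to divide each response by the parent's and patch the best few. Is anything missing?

Best answer: That design may reward tolerance of Kir2.1. The channel acts on the sensor itself, reducing its response and pushing its midpoint positive. One mutant may lose a sixth of its signal while an equally good one loses two thirds. Dividing by the parent cannot cancel unequal losses, and patching winners will never bring back what you discarded.

Change the channel before screening. Kir2.2 is a sensible candidate, although its low interference does not guarantee a suitable resting potential, so measure that while titrating its DNA.

Next, clamp the parent and several mutants between −120 and +80 mV, with and without the replacement. Normalize fluorescence to −120 mV, take ΔF = F(−120) − F(+80), and compute loss = 1 − ΔF(with channel)/ΔF(alone). Proceed if losses are small, around a tenth or less, midpoints barely move, and the variants keep their order.

Good membrane labeling and normal currents will not reveal the problem. Better series-resistance compensation will not cure it either, since Kir2.1 suppresses the response even when it passes no current.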